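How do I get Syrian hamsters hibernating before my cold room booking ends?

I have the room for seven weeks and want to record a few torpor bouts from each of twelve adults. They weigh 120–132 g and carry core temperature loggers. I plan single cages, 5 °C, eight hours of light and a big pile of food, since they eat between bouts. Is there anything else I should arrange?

Change the feeding. Well-fed hamsters take around three months to start, whereas food shortage after cold acclimation cuts that to about one. First get explicit approval for restriction in the cold, because failed arousals can kill.

Feed normally on days 0–20 under your planned conditions, with water throughout. Don't shorten this period, since rewarming probably depends on brown fat having time to develop. Keep weights at 115–135 g, using about 8–10 g of food daily if needed. Then clear the hoards, leaving the nests, and give 10 g on day 21, 5 g on day 22 and 3 g daily thereafter. Expect onset around day 31.

The timing comes from one laboratory, and it is unclear whether the ration means chow or the richer sunflower seeds. Pilot one food, watching weight, onset and arousals.

Log temperature at least every 90 minutes, counting only bouts that end in spontaneous rewarming. Agree on weight-loss and bout-length limits for rewarming and refeeding. Watch torpid animals breathe for five minutes daily, and call the vet immediately if you see no breaths.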